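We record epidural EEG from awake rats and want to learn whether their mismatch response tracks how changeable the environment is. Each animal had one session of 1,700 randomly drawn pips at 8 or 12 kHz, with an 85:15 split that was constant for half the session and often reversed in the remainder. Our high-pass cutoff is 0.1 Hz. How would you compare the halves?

What stands out is having just 850 lightly filtered pips per half. Insisting on the usual five repeats beforehand leaves roughly 55 deviants in each, which may show a mismatch while concealing a change in it.

Accept every pitch switch preceded by at least two identical pips, use each run's third pip as the standard, and compare deviant minus standard between halves. You will keep almost twice as many trials. This advice comes from limited human work, so check whether a secondary five-repeat analysis gives a similar, less precise estimate.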